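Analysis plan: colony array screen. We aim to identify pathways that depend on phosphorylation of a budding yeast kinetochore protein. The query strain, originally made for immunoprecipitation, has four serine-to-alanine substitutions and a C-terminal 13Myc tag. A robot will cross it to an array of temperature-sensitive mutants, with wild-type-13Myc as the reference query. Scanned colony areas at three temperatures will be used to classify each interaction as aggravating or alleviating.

The query will be rebuilt without its tag before any pinning. Comparison with wild-type-13Myc accounts for what the tag does to the normal protein, but any effect requiring both tag and substitutions would be credited to lost phosphorylation. That can put a hit in the opposite class. For example, net1-6cdk suppresses mitotic exit network mutants, yet reportedly aggravates them when fused to TEV-9Myc.

We will amplify the substituted region alone, use it to replace a counterselectable cassette at the native locus in a diploid, and sequence the entire gene through its natural stop codon. The marker needed for robotic selection will be tightly linked but outside the gene and its regulatory regions, at the same position in an untagged reference. Hits will be confirmed by tetrad dissection, genotyping and spotting on both sides of each single mutant's temperature limit.

The precedent involves one allele and is partly unpublished, so our tag may be harmless. To find out, we will retest leading hits against wild-type and mutant queries, each tagged and untagged.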